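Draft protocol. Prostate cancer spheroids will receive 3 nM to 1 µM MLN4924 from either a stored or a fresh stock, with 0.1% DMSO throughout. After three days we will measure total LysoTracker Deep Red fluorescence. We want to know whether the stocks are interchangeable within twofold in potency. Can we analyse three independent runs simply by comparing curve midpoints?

Comments. Solvent toxicity is the obvious worry, but every well receives the same DMSO.

More interesting is that the score depends on size as well as staining. Mixed scores invite false labels, as when a learning test counts loyalty to a formerly rewarded choice as exploration. Here, total Deep Red falls with viable tissue, following ATP, and would mislead anyone calling it senescence.

That error needs a claim about what the signal means, and you make none. Equally potent stocks will give the same curve whatever drives it, while a weakened stock will shift it toward higher doses. Proceed as planned.

1. Run both stocks on each plate.
2. Normalise to vehicle and fit the descending curves.
3. Accept the stored stock if the confidence interval for the midpoint ratio lies between 0.5 and 2.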